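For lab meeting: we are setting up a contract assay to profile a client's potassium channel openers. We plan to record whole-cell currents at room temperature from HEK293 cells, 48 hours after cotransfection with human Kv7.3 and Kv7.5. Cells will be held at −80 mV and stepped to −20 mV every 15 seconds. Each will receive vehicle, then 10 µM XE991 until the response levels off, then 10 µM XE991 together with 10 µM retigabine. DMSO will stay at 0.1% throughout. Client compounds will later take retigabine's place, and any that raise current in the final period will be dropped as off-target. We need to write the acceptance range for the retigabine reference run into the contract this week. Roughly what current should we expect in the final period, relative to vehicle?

It is tempting to expect almost no current, since XE991 blocks Kv7 channels. That requires 10 µM to be nearly saturating, as it is for Kv7.2/7.3. Kv7.5 is much less sensitive, with half-block at tens of micromolar, so our heteromer may well be only partly inhibited, although not every lab finds such weak block, or a rebound with retigabine.

Could Kv7.3 restore sensitivity? It may make it intermediate, but Kv7.3 homomers pass little current, so Kv7.5-containing channels should dominate. Waiting for a plateau allows for XE991's slow, activation-dependent onset, but a steady block needn't be complete. Constant DMSO removes the solvent as an explanation for changes, and endogenous HEK293 current should be small in well-expressing cells.

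Would retigabine enhance what remains? Both subunits respond to it, and it needn't displace XE991 to act on unblocked channels. Its leftward activation shift gives less gain at −20 mV, where we are already well up the activation curve, but it also raises maximal open probability, so we should still see an increase.

For illustration, if XE991 leaves half the current and retigabine doubles that, we get 0.5 × 2 = 1.0 times vehicle. Stronger block and weaker enhancement might give 0.3 × 1.5 = 0.45, and the reverse 0.7 × 2.5 = 1.75. These inputs are assumptions, so they can't serve as acceptance limits.

We should therefore expect a clear rebound from the XE991 plateau to roughly the vehicle level, within about a factor of two. We can be fairly confident of the rebound, but much less so of its size. Before signing, we should run this exact sequence on several cells and set the range from those measurements. We should also remove the rule that a rise in the final period means off-target activity, because it risks discarding the client's real Kv7 openers.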